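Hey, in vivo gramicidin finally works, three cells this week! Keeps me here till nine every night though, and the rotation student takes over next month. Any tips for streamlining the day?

Congratulations, three in a week is good going! I'd keep the recipe exactly as it is and shorten the day by starting prepared and stopping by rule.

1. Make one batch of internal and freeze single-day aliquots. Preweigh the gramicidin too, so on the day you only dissolve, dilute and sonicate.
2. Lay out the surgery and check the rig before leaving, then pull a dozen pipettes first thing. If your protocol allows, implant headplates on a separate day.
3. Drop a pipette as soon as it clogs, and time every seal. In superficial cortex with warm, fresh gramicidin at 80 µg/ml, move on if access is still above 100 MΩ at 10 minutes, since slower patches rarely become usable. The cutoff is approximate and other recipes or cells may need longer, so check it against your three good cells. Remake the working solution every two hours or so.
4. Save one acquisition protocol for monitoring access and another for the measurement, and write notes while the cell perforates.
5. Start no new pipette after about 5 pm. Check when your good cells came, though: if they were all late, move surgery earlier first.

For the handover, write a one-page checklist this week, film a surgery, and save example traces of good perforation, a stalled seal and a rupture. Have the student shadow you now if possible, get their animal training booked, and start them on ordinary whole-cell. A rotation is short for this technique, so doing the surgery yourself while they patch is probably their best chance of getting data.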